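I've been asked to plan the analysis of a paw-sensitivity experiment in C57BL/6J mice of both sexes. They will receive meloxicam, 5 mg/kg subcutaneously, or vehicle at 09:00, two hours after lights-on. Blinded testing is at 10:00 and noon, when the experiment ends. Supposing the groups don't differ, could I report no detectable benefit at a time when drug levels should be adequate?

A null result with a fast-clearing drug makes me ask whether any was left. Levels collapse when several half-lives pass without a fresh dose. With meloxicam in the bottle, night-time drinking and a 2.3-hour half-life produce daytime troughs even at target intake, while five days at 20 mg/kg/day risks gut damage and serious illness, especially in females.

Our tests are in daylight too, but they come one and three hours after an injection that maintains estimated therapeutic levels for about six, and is reasonably tolerated. There isn't time for a trough. I'll keep the schedule and, if the groups match, report no detectable benefit on this test, with its confidence interval.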